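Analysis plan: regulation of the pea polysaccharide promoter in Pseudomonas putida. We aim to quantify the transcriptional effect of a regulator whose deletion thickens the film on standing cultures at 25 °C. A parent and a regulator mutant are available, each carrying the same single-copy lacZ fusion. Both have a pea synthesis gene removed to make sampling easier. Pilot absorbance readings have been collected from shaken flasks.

The primary estimate will come from a newly built parent and mutant with all matrix genes intact. The existing pair cannot substitute, because a shared deletion cancels only when the mutations do not interact. An interaction can inflate a negligible effect to about twofold, although evidence is confined to one regulator and promoter in another species.

All four strains will grow together, standing, at 25 °C in the film-forming medium. Film and liquid will be dispersed together, and OD600 will be read from that suspension. Persistent clumps will prompt a total protein cross-check. Miller units will equal 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

We will report the intact mutant-to-parent ratio, its confidence interval and the absolute difference.

The secondary analysis will estimate the regulator-by-background interaction in a two-way ANOVA on log activity. The deletion background will be accepted for this promoter and condition only if the ratios agree within a narrow, prespecified interval. Otherwise we will verify strains and normalisation and retain the intact estimate.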